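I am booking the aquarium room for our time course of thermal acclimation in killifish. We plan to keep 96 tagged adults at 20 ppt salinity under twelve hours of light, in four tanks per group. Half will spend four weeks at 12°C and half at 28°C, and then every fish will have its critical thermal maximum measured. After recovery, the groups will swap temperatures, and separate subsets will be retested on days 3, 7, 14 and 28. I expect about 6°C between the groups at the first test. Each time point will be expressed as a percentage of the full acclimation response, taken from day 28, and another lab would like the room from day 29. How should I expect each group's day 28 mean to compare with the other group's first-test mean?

Should the groups simply trade places? Each will have spent four weeks at the other's original temperature, so they should if acclimation is fully reversible in that time and nothing else distinguishes the measurements.

Could the environment distinguish them? Salinity and day length are fixed, and four tanks per group guard against one odd tank. Another month of age should matter little in adults.

What about repeated testing? Separate subsets prevent trials accumulating across the time course, but every day 28 fish will already have been heated to loss of equilibrium, whereas every first-test fish was naive. Acute heat hardening usually fades within days, yet I cannot exclude a longer carryover that raises the second reading.

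Is the thermal history equivalent? No, the first-test fish came from holding conditions, while the swapped fish face a step of 28 − 12 = 16°C. Heat tolerance is generally gained quickly in warm water and lost more slowly in cold water. Four weeks could therefore suffice for the warmed fish while leaving the cooled fish short of their endpoint.

Would the analysis reveal that? It would not, because day 28 becomes 100% by definition. If cooled fish had dropped 4.5°C of the expected 6°C, they would be only 4.5 ÷ 6 = 75% acclimated, and every earlier percentage would be inflated.

So what do I expect? Fish moved to 28°C should match or slightly exceed the original warm mean. Fish moved to 12°C will probably remain above the original cold mean, perhaps by around a degree. I am fairly confident of the first prediction, moderately confident of the second, and unsure of the gap's size.

Can the room go on day 29? Yes, provided you define the full response from the first-test difference between groups, accepting that you may not see the cold plateau. I would also leave a few tested fish unswapped at each temperature and retest them on day 28, to separate carryover from unfinished acclimation.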